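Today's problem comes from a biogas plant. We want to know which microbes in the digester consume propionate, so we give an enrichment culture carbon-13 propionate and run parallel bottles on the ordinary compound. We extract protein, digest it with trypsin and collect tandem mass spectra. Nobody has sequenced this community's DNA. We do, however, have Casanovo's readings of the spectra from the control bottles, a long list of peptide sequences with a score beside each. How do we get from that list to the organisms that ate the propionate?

You pool the predictions, keep those scoring above 0.99, and only then search. Use them as intact peptides, with cleavage off and a 1% false discovery rate, and measure incorporation with MetaProSIP.

Why not keep everything and trust the decoys? Picture a correct peptide beside a prediction with two residues swapped. They weigh the same, and the wrong one was fitted to your own spectra, noise included. It can beat the decoys and the truth. Your label now belongs to the wrong organism, or to none. Delete that hit afterward and you have an unassigned spectrum, because the correct peptide has already lost.

A strict cutoff does sacrifice some real sequences, but by clearing away their rivals it can win you more correct labeled peptides than it costs.

The evidence for 0.99 is limited to simple communities and particular software, so run the entire search again at neighboring cutoffs. Take whichever yields the most labeled peptides that appear in at least two samples and match proteins of plausible digester organisms.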